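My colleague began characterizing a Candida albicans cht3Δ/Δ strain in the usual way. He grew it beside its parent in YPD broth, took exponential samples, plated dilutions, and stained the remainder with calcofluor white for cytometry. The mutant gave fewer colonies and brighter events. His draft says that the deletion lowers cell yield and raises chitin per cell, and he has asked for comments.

Colonies and cytometer events both come from particles, however many cells each contains. Cht3 helps release daughters from mothers, and in YPD broth its absence leaves clusters. With m cells per particle, counts fall about m-fold while fluorescence per event rises. Neither conclusion follows yet, and switching between 30°C and 37°C or waiting for stationary phase will not help.

He should prevent the clusters by growing both strains on Winge agar, which contains 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). The schedule is 24 hours at 30°C, a fresh streak, and a further 14 hours at 30°C. Cells then go directly into PBS for washing and counting. Liquid Winge is no substitute, since it can induce filaments.

This rests on limited qualitative evidence, so he should compare cell bodies per particle across a few hundred particles of each strain, using broth-grown mutant as a clustered control.

Some extra staining in broth may be real and may vanish on plates. He can examine that by imaging individual cells, stating medium and growth phase throughout.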